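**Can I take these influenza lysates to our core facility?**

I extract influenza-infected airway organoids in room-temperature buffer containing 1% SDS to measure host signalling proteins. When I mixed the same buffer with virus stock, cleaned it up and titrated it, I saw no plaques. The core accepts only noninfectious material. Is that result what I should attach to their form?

No, you need a result from infected organoids. Neither killing free virus nor denaturing proteins strongly predicts inactivation in cells. Hantavirus-infected monolayers, for instance, can remain infectious in unheated 1% SDS even though milder NP-40 can leave none detectable. Whether influenza organoids behave similarly needs testing.

Treat your largest organoid load with your smallest buffer volume, remove the detergent, passage the material on susceptible cells, and assay for virus. Include saline-treated infected organoids and virus-spiked processed uninfected lysate, which must both grow. Any positive treated replicate means failure. Otherwise, request biosafety sign-off.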